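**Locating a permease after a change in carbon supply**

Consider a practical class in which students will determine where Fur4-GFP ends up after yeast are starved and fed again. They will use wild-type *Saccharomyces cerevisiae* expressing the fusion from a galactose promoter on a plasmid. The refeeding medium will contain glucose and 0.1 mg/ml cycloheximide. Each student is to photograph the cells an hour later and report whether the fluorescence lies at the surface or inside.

Cycloheximide can mislead when it suppresses a return to the surface that would otherwise occur. This happens with plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* cells, where recycling is visible without the drug and undetectable with it. The class, however, is using wild-type cells, which show no return under this regimen even without the drug. Since the question concerns only final location, the ordinary chase is appropriate.

Begin with a growing culture in medium that selects for the plasmid. Induce with galactose for 90 minutes, then add glucose for 20 minutes to end transcription of the fusion. Photograph a sample and confirm that the cells have a fluorescent border. This establishes that the permease reached the plasma membrane before starvation began.

Wash the cells thoroughly, resuspend them in medium with no carbon source, and incubate for 60 minutes. Take a second photograph to record internalization. Next, transfer them to the medium containing glucose and 0.1 mg/ml cycloheximide, which keeps newly translated protein out of the picture. Take the final photograph after an hour, using the same exposure throughout so that the three stages can be compared.

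Pair each fluorescence image with a transmitted-light image to show the cell boundary and the vacuole. Score several fields, and use cells without the plasmid to judge background fluorescence. GFP resists vacuolar breakdown better than the permease does, so a glowing vacuole shows where the fusion was delivered without showing that it is still intact.

Students should expect an internal signal and no restored border. Their conclusion should name the strain and the feeding conditions, as any report of localization would. There is no need for an additional drug-free series to answer this question. Run the practical as planned, with cycloheximide, and report the location seen.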